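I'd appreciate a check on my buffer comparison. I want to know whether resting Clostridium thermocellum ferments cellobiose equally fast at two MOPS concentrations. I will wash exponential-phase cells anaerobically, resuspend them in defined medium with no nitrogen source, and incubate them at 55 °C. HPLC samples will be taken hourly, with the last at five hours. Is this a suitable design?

Yes, use it as planned. Leaving out nitrogen causes trouble when this organism must keep fermenting for more than about a day, because activity then fades with much of the sugar unused. Such runs call for keeping urea and restricting sulfur. Yours ends at five hours, well before that stall, so you have no reason to reformulate.

Split one washed suspension among replicate bottles of both buffers, matched for starting pH. Include a bottle of each without cellobiose to measure products from stored glycogen. Read the OD at every sampling to confirm that biomass stays about level, and check the final pH.

Quantify glucose and lactate alongside cellobiose, acetate and ethanol. The cellobiose actually fermented equals the moles that disappeared less half the moles of glucose that appeared. Express that per liter, then divide by biomass concentration and the time between samples. Compare the buffers over matching intervals, since rates can decline at 55 °C, and describe the values as short-term rates in nitrogen-free suspensions.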